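A formulation chemist would assume that a drug cannot dim a dye with a distant spectrum. Yet I read that curcumin dims the tracer DiD in shared oil droplets, by an unknown mechanism, which could pass for poor uptake by cells.

I also read that removing the cofactors CBP and p300 can increase production of an introduced protein, possibly masking its weaker grip on chromosomes, since more molecules make up the difference. Both times, the treatment alters the source of the signal.

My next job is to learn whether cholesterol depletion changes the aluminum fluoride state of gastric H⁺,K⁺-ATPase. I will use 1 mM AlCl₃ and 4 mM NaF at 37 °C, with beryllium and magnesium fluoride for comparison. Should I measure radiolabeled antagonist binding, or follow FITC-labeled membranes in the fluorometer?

The fluorometer would expose my own signal source to the treatment, and any direct effect would look like biology. FITC is my DiD, and aluminum fluoride my curcumin: it causes heavy, apparently nonspecific quenching that could bury a cholesterol effect. Unlike protein abundance, this has no inducer dose to rebalance. Fluoride-free and unlabeled controls would each omit one participant and reveal nothing.

I will use antagonist binding for aluminum, and read no conformation from its fluorescence. Beryllium and magnesium fluoride can stay in the fluorometer, compared in each membrane preparation with true E2P phosphoenzyme, formed with 5 mM MgCl₂ and 5 mM phosphate.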